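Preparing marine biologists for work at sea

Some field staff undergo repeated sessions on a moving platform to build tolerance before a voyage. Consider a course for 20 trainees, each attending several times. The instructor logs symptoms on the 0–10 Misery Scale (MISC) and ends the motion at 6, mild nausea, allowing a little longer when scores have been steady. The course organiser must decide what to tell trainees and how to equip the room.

Remove the allowance for extra time. During sustained provocative motion, a plateau can end abruptly, and mild nausea can become vomiting in under half a minute. The intervening scores describe severity and promise no time to react.

Next, choose between two policies. A course that must avoid vomiting should halt at the first score of at least 5, or at 4 for greater caution, although neither limit is proven. A course that continues to 6 should treat vomiting as routine, warn trainees, and keep receptacles within reach. Both policies require trainees to call out changes at once.

Estimate cases by multiplying attendance by risk. At a cutoff of 6, a provisional single-session range of 6–25% gives one to five cases of retching or vomiting among 20 trainees. Equip the room for five.

This range has slender support and applies to susceptible young adults moved fore and aft without vision. Ship-like motion and habituation may change it. Check locally by logging the recovery period, counting events per trainee and per session, and lowering the cutoff as needed.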